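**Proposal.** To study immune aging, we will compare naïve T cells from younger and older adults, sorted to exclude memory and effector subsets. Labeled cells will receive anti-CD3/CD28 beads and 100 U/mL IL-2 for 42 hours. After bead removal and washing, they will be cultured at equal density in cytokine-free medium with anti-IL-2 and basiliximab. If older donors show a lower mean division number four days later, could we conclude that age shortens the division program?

**Review.** The familiar objection, that older blood contains more memory cells, is answered by your sort. A harder problem is that the groups are compared only after prolonged loss of something they need to stay alive. An average taken at that stage reflects who endured, as well as what they did, and it becomes less stable as numbers fall.

Activated naïve cells die under IL-2 blockade alone. If older donors happened to lose their most divided cells sooner, their mean would be lower even with an identical program. Other patterns of loss could conceal a real difference. The proposed result therefore would not establish your conclusion.

Make the comparison in medium containing 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab and 31.6 U/mL IL-2. With both blockers present, this much IL-2 sustains naïve cells without adding divisions, although it is more than the antibodies can neutralize. Keep medium-only wells too, since blocking and supplementing can both hide differences in donors' own IL-2 production.

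Count daily, divide the live count in each generation i by 2^i, and use these cohort numbers to weight the mean. In a pilot covering both age groups, check that supplementation raises late cohort totals while matching antibodies-only division wherever cells suffice. Then compare each donor's maximum mean division number in the supplemented wells.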